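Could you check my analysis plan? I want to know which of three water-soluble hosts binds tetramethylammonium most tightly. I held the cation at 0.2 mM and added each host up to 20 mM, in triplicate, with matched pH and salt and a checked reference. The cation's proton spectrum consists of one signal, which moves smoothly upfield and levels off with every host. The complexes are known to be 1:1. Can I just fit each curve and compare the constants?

In fast exchange, each proton signal gives its own estimate of the bound fraction. When a molecule has several signals, their fitted Kd values can differ enough to change a ranking, particularly if some barely move or never bend. That situation calls for separate diagnostic fits, a shared Kd where justified, and a check that no single proton decides the order.

Your cation's twelve protons are equivalent, and you follow that same signal with all three hosts. There is no choice of probe to sway the comparison and nothing to pool, so go ahead as planned.

Fit δ = δ₀ + Δδmax·L/(Kd + L) to each titration, where L is the host concentration and δ₀, Δδmax and Kd are adjustable. If Kd approaches your cation concentration P, replace L/(Kd + L) with [S − √(S² − 4PL)]/(2P), where S = P + L + Kd. Take confidence intervals from the triplicates and put the host with the lowest Kd first, leaving unresolved any pair whose difference is within its uncertainty.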